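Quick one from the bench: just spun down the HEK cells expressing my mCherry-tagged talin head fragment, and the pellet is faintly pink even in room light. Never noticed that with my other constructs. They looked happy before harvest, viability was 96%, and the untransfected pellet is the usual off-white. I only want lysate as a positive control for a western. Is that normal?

Yes, that's normal. mCherry absorbs green and yellow light strongly enough to turn a pellet visibly pink when it is well expressed, as it often is in HEK cells. Your other constructs probably express less or carry a less visible tag. With 96% viability and an off-white control pellet, go ahead and lyse.

Use cold RIPA with protease inhibitors, about 100 µl per million cells, for 20 minutes on ice, then clear at top speed for 10 minutes at 4 °C. Freeze it in small aliquots. You'll probably need very little, so try 1 and 5 µg of total protein alongside untransfected lysate, leaving a lane between the control and any faint samples.

Expect a band around 75 to 80 kDa for the complete head plus mCherry, or less for a shorter fragment. If you're probing for talin, check that the antibody recognizes the head, since some common ones bind the rod. Boiling can split mCherry at its chromophore and give an extra, smaller band, which heating at 70 °C for 10 minutes should reduce.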